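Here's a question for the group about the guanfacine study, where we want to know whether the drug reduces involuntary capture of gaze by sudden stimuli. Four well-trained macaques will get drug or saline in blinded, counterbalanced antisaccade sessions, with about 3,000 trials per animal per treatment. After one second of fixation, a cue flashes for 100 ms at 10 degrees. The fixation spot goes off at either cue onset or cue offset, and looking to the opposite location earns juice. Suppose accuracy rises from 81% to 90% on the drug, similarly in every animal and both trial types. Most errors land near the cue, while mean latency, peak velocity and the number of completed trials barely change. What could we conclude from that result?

Errors fall from 19% to 10%, consistently across four animals. With this many trials, blinding and counterbalancing, chance and practice are poor explanations. Sedation should reduce velocity or completed trials, and greater caution should lengthen latency, so neither fits well.

Most errors land near the cue, which sounds like capture. Yet a monkey that briefly loses hold of the rule would also look at the only stimulus that appeared. The endpoint cannot separate those failures, and guanfacine could plausibly affect either.

The timing might separate them. The fixation spot disappears either zero or 100 ms after cue onset. With a delay of a second, the initial pull would have faded before the response, leaving mainly failures of memory or rule use. A difference of only 100 ms may leave both trial types with a mixture of errors, so equal improvement in both settles little.

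What matters more is how long the cue has been processed when the eyes move. With almost no time, choices should be guesses. At around 100 ms, the cue's pull should be strongest, and accuracy can drop below chance, although results on this timing differ between labs. With longer times, the instruction takes over and accuracy climbs to a ceiling set by occasional lapses. The overall 81% averages across whatever part of that curve these animals sample. If most saccades start late, raising the ceiling could supply all nine points with capture untouched. Making the early dip shallower could also improve accuracy, and neither change needs to move mean latency.

I would conclude that guanfacine improves antisaccade accuracy without evident slowing, and that reduced involuntary capture has not yet been shown. The one further analysis I would do is to plot accuracy against time from cue onset to saccade onset, for each animal and treatment, using the existing trials. The capture claim needs a smaller early dip beyond what fewer lapses would explain, and it remains untested if early saccades are too rare. I am confident in the performance benefit, and equally confident that these averages alone cannot identify its cause.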